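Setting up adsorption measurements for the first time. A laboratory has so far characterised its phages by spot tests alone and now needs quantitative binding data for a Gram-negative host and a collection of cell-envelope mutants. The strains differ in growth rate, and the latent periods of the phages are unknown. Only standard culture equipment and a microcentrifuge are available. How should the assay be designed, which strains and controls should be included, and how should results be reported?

Measure the loss of free phage over a short time course, and report an adsorption rate constant for each phage and strain. First run a one-step growth curve on the parent, so that sampling ends before progeny appear. Until then, stay within ten minutes and treat any rebound in titre as possible lysis.

For the assay itself:

- Grow each strain to the same exponential phase, around OD600 0.3 to 0.4, staggering the starts. Adjust to about 2 × 10^8 cells/mL in the same warm medium, with 5 mM each of calcium and magnesium. Plate viable counts, since envelope mutations alter the relationship between OD and cell number.
- Add phage to about 10^6 PFU/mL, keeping the MOI below 0.01, and sample at 1, 2, 4, 6 and 10 minutes.
- Immediately dilute each sample a hundredfold into ice-cold buffer to arrest adsorption. Spin at about 12,000 g for two minutes and titre the supernatant in duplicate, always on the parent.
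- Repeat with three independent cultures on different days.

Include the parent and a cell-free tube in every run, the latter providing the input titre and revealing losses to plastic or inactivation. Add a known nonbinding strain if available, the mutants with altered spot results, one unaffected mutant, and complemented versions of the important hits with empty-vector controls.

If the host makes O antigen, include LPS core truncations even when they spot normally. They also lose O antigen, which can expose a protein receptor and hide a core requirement. Compare them with a mutant lacking only O antigen (waaL) and, if available, compare the parent with a core side-branch mutant that keeps it (waaB in Salmonella Typhimurium).

Plot the natural logarithm of the free fraction against time and fit the initial straight portion. The negative slope divided by cell density gives k in mL/min, often around 10^-9 for efficient binders. Report individual replicates, the mean and its uncertainty, and the value relative to the parent, together with medium, temperature and cell density. Where no decline is detectable, give an upper limit. Present plating efficiency alongside, since normal adsorption with poor plating suggests a block after binding.

Pilot one phage on the parent first. If most disappears by the first sample, use fewer cells; if little disappears, concentrate them fivefold.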